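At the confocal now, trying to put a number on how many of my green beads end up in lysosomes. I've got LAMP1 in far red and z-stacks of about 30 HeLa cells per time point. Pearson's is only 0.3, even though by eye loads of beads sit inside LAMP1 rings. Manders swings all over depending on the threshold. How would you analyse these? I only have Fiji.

I'd count beads as objects and report the fraction inside LAMP1 compartments per cell. A bead in the lumen barely overlaps its surrounding ring, so Pearson's and Manders both undersell it.

In Fiji, outline each cell, subtract background and find bead centres with 3D Objects Counter. Threshold LAMP1 using one rule throughout, run Close and Fill Holes slice by slice, and count centres inside that mask. If rings won't segment, measure LAMP1 in a band around each bead against nearby cytoplasm. For unresolved clusters, use the fraction of bead intensity instead.

Check a few cells by blinded counting, and estimate chance overlap by shifting the bead channel about 2 µm.

While you're there, avoid saturation, use roughly 0.3 µm steps and capture a cell outline to exclude surface beads.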